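Choosing software to count membrane helices, a biologist would take its published accuracy at face value. Within one protein family, however, accuracy can drop sharply, possibly because a single blind spot recurs throughout the similar sequences.

Calorimetry offers a better understood case. The temperatures that identify crystal forms in pure poly(lactic acid) shift when polyethylene glycol is added, and using them unchanged can overstate crystallinity. Each calibration has been taken beyond the class that supplied it.

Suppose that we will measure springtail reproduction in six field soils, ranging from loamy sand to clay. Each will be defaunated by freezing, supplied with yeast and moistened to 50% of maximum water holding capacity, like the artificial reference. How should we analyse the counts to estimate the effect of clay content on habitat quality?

The samples differ in the very property on which a borrowed setting depends, so its error can follow the variable under study. Clay acts like the polymer additive, changing what the standard number means. Finer soils will tend to hold their water more tightly. If springtails suffer from this, as earthworms do, regression will attribute drought to clay.

Remove that confounding before collecting counts. Obtain each soil's retention curve and set a common suction near −40 hPa, accepting 65–80% of capacity where required. Because that target is unproven for springtails, pilot the finest soil at both moistures. Then regress counts on clay content, reporting each soil's measured suction.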